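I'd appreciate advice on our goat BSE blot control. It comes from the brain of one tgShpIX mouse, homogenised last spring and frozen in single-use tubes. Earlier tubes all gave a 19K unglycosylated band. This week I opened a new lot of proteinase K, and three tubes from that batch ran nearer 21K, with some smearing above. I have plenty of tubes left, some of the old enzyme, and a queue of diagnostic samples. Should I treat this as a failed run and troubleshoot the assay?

Yes, treat it as a failed run. A 21K band can be a real outcome of BSE when you compare different recipients, because individual tgShpIX mice can differ and lines with the same PrP need not behave alike. Identifying an isolate in that setting takes transmission efficiencies across hosts and blots of each brain.

All your tubes, however, hold the same homogenate from one mouse, and it has already typed as 19K. Variation between recipients cannot explain the change, so ordinary assay troubleshooting is appropriate. Incomplete digestion is the first suspect, given the new enzyme and the smear.

1. Hold the diagnostic results from the affected run, since its control did not perform correctly.
2. Check the tube labels and freezer log. Then recheck the enzyme's stated activity, your dilution, the buffer and the incubator temperature.
3. Thaw enough control for a paired test, mix it thoroughly and divide it. Digest one portion with the old enzyme and one with the new, following your validated protocol.
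4. Treat your scrapie control and a negative brain in the same two ways. Residual PrP signal in the digested negative brain points to incomplete digestion.
5. Run the pairs in neighbouring lanes with equal loading and a size marker. Use the same antibody and avoid saturating the image.
6. If only the new lot gives the higher band, prepare it afresh and repeat. Should the fault persist, replace the lot or revalidate its working concentration.
7. If both lots give the higher band, look at the shared reagents and the gel. A shift in the scrapie control as well suggests a general technical fault, while a shift confined to the BSE tubes calls for checking their identity.
8. Resume testing once the BSE control returns to 19K, separates clearly from scrapie and the negative lane is clean. Repeat the held samples from fresh digests.

You need no additional mouse work to resolve this.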